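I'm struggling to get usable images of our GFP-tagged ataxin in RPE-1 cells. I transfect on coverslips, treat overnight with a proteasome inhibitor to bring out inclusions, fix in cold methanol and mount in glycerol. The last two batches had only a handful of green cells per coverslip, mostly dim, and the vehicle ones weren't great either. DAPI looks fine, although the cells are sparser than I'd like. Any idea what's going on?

My best bet is poor transfection, with methanol dimming what little GFP you have. Since the vehicle coverslips are poor too, the inhibitor can't be the whole explanation.

The quickest check is to image one well live before treatment, after treatment and after fixation. Few green cells at the outset points to transfection, loss overnight to toxicity, and fading after fixation to methanol. Run plain GFP alongside to separate delivery problems from construct problems.

1. Transfection is inefficient. RPE-1 cells are fairly resistant to lipid reagents and suffer when transfected sparse. Use low-passage cells at 70 to 80% confluence, with about 500 ng of endotoxin-free DNA and 1 to 1.5 µl of Lipofectamine 3000 (plus P3000) per well of a 24-well plate. Change the medium after 4 to 6 hours and allow 24 hours before treating. If only plain GFP works, make a fresh ataxin prep and check it, as CAG repeats can be unstable.
2. Methanol is killing the fluorescence. Switch regardless to 4% paraformaldehyde for 10 to 15 minutes at room temperature. Use a buffered antifade mountant at pH 8 or so, because GFP dims in acidic conditions.
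3. Expressing cells are dying and washing off. Ataxin overexpression plus overnight inhibition is hard on them, and would fit the sparse coverslips. Try 5 µM MG132 or 50 nM bortezomib for 4 to 6 hours, coat the coverslips with fibronectin and wash gently. Expanded ataxin-1 often forms inclusions by 48 hours without any drug.

You may be able to rescue your existing coverslips by floating them off in PBS and staining with anti-GFP, which usually still recognises the protein after methanol. If many more positive cells appear, fixation was the main problem.

If plain GFP still reaches only a few cells, move to electroporation or a doxycycline-inducible lentiviral line. Check your selection marker first, since hTERT RPE-1 cells are typically already resistant to hygromycin and puromycin.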